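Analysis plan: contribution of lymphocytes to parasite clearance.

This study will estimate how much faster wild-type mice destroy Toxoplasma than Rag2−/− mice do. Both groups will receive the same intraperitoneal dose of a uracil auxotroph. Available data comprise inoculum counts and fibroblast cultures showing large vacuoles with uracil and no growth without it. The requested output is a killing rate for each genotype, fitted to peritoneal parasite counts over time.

Growth has been checked only at zero and full supplementation, while tissues may supply something in between. Counts reflect division minus loss, so unrecognized division on trace uracil would be misread as weak killing.

Before fitting, we will compare the stock with a reference auxotroph confirmed as tolerated by these mice. Filtered, twice-washed tachyzoites will infect fibroblasts at a multiplicity of 0.1 for one hour without uracil. Rinsed duplicate cultures will receive zero or twofold steps from 0.25 to 512 µM. At 32 hours we will score 50 random vacuoles per culture, in three independent runs, and locate where mean parasite number first rises and where it plateaus.

No cutoff is validated. Onset at low micromolar levels, or far below the reference, will mean switching to the stricter strain or reporting only net change, as log2(recovered/inoculated).

A four-week pilot in both genotypes, with humane endpoints, will count free parasites and infected cells through day 12, since early samples can miss expansion. Rising counts of parasites that still require uracil will indicate growth without reversion.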